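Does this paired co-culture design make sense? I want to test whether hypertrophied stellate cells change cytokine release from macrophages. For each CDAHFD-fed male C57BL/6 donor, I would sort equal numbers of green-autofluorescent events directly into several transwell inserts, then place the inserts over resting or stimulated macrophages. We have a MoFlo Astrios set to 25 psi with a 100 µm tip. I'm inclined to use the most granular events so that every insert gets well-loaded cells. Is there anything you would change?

Taking the most granular green events and trusting the counter is common practice, but it would fill your inserts mostly with opaque cells that have no discrete droplets. Pairing won't correct that, because both sides of each pair receive the same mixture. Expect around 25% intact cells at the top of the side-scatter range and around 50% in the middle, all of them bright green. The opacity plausibly reflects death or injury, though nobody can yet say for sure, so your macrophages might be responding to dying cells.

On the day of isolation, sort test samples from the middle and top bands. Examine them and the starting suspension by phase contrast with trypan blue, and count how many cells each event actually delivers. Set events per insert to the intact cells wanted, divided by the product of that recovery and the intact fraction. Inspect the inserts again at harvest, since the opaque share rises over days in culture.

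Seed from the middle band when it is distinctly more intact than the top. When it isn't, seed from the whole bright gate.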